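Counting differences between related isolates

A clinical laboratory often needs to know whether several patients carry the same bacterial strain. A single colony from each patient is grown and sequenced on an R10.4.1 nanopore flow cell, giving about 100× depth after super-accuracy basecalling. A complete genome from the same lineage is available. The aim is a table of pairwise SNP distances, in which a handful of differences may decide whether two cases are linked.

Map the reads, then call SNPs with both Clair3 and BCFtools. Clair3's `--haploid_precise` option can silently discard real SNPs that it mislabels as heterozygous, while accepting every heterozygous call adds more errors than it fixes. Pool both callers' filtered sites, because Clair3's list omits any SNP dropped in all carriers. Recount those sites in every isolate, assigning N unless both strands show a clear majority. Keep repeats that map uniquely at normal depth. Mapping does not always beat assembly, so validate against Illumina for your organism and check borderline clusters with polished assemblies.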